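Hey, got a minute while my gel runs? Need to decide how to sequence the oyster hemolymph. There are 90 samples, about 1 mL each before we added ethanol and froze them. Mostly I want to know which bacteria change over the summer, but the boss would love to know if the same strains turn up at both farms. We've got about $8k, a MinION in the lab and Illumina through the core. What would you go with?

I'd do Illumina 16S on all 90, then spend what's left on the strain question. Hemolymph DNA is mostly oyster, so shotgun on everything would buy few bacterial reads without host depletion, which needs a pilot first.

1. Mix each sample and keep half frozen, since selective host lysis must precede extraction. Pellet the rest at about 15,000 g for 15 minutes, remove the ethanol, and extract with a bead beating kit. Try six first, then randomize farms and dates across batches, with blanks and a diluted mock.
2. Sequence V4 with paired 250-base reads, aiming for 50,000 per sample. Allow roughly $3,000 to $4,000 including extraction, pending a quote. Add 16S qPCR to distinguish real blooms from shifts in proportion.
3. Spend about $2,500 on a shotgun pilot of six samples with high bacterial loads from both farms, with and without HostZERO depletion. It can work after ethanol storage in milk, though recovery from hemolymph is uncertain. Sequence kit blanks too, since contaminants such as Pseudomonas can mimic enrichment. Expand only if shared species could reach the roughly 5- to 10-fold coverage needed for inStrain.
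4. If you can still sample, plate fresh hemolymph on marine agar and TCBS, then sequence isolates on the MinION. That's your best route to strains, especially for Vibrio.

Full-length 16S on the MinION is the better survey if species names matter most and someone already runs it routinely. Just warn your boss that even identical 16S sequences don't prove the farms share a strain.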